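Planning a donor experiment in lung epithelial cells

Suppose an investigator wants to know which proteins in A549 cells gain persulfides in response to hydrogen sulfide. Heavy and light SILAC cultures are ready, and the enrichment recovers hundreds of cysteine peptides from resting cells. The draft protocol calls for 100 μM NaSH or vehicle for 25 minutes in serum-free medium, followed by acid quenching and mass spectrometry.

The draft assumes that adding sulfide guarantees a response. Yet a short exposure to NaSH or Na₂S may move almost no sites, although polysulfide or hours of slow-release donor moves most. That expectation comes from HEK293 cells at a single dose and time per donor, and laboratories differ. Elsewhere, 1 to 24 hours with sulfide salts can plainly increase total persulfidation. The reason remains untested, so establish what A549 cells do.

1. Pilot several NaSH doses and durations against vehicle. Include 200 μM Na₂S₄ for 30 minutes as a positive control, since polysulfide reacts directly with reduced thiols.
2. Calculate each corrected ratio as the eluate ratio divided by the median non-cysteine peptide ratio in unenriched input.
3. Compare distributions. Flat sulfide beside shifted polysulfide supports a lack of detectable induction. Two flat distributions call for checking reagents, enrichment and normalization.
4. Cross-check flat conditions with a total persulfidation assay, and take responsive ones into four label-swapped replicates.

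Distrust scattered hits that fail multiple-testing correction. A flat result still allows changes at rare sites and other effects of sulfide.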